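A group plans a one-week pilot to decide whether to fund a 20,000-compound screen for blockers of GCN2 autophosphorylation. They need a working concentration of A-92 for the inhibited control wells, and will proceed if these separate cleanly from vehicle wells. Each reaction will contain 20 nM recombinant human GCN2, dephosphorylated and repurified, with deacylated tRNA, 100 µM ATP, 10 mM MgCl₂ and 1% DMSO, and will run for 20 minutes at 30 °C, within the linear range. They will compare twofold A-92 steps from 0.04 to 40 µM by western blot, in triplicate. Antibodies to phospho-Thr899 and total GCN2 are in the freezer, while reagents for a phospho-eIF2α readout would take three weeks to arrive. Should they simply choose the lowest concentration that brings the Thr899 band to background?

The first issue is whether Thr899 reports the right activity. Autophosphorylation and eIF2α phosphorylation need not respond identically to an inhibitor, which would matter if the aim were to block downstream signalling. This screen seeks blockers of autophosphorylation itself, so Thr899 is the direct readout, and waiting three weeks would add little to the funding decision.

Phosphate already on the recombinant enzyme could leave a band that no inhibitor removes, but this preparation has been dephosphorylated, and repurification makes phosphatase carryover unlikely. A reaction that had run to completion could conceal partial inhibition, but 20 minutes is within the linear range. Loss of protein could mimic inhibition, but the total GCN2 antibody will reveal that.

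Some ATP-competitive inhibitors activate GCN2 at partial occupancy, so a rise in signal at low A-92 concentrations is possible. Eleven concentrations spanning a thousandfold range should expose any such rise, and an activating dose would not meet the selection rule anyway. Competition from ATP is also accounted for, because the titration uses the same 100 µM as the control wells. Nor should enzyme concentration prevent full inhibition, since the top dose exceeds it two thousandfold.

Finally, a band at background does not prove that activity is zero. These wells only need to separate cleanly from vehicle, however, and the triplicates and neighbouring concentrations will show whether suppression is reproducible and sustained. Activity of A-92 against other kinases has little bearing on a purified reaction.

The proposed rule is therefore sound, with high confidence. The group should run the titration with the antibodies in hand and use the lowest A-92 concentration that brings Thr899, normalised to total GCN2, to background in all three replicates.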